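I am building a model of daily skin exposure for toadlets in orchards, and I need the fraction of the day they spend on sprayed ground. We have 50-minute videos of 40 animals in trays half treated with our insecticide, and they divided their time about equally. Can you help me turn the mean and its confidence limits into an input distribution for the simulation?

Those videos cannot supply a daily fraction. Toadlets may sit still initially and choose resting places later, so an early half can become a quarter or less over a day. Your confidence limits do not bound that change.

Record for about 24 hours, with infrared overnight, and continue if cumulative occupancy still drifts. Hourly scoring will do, because duration matters far more than frequency. Build your distribution from each animal's treated time / (treated time + clean time). Meanwhile, label 0.5 an assumption, and remember that avoidance in trays does not establish protection in orchards.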